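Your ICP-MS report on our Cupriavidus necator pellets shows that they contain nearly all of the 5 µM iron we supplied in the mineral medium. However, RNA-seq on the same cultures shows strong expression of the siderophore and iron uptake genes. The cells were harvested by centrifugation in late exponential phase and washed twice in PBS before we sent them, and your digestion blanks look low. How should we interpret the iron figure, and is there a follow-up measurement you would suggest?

I would treat the figure as total iron in the pellet, which is only an upper limit on what is inside the cells. Ferric iron readily forms hydroxide and phosphate precipitates in neutral mineral medium. These stick to cells, spin down with them and survive PBS washes, so the cells can be short of iron, as your RNA-seq suggests, while the pellet contains nearly all of it. Digestion blanks would not reveal this.

The other possibility is that a dense culture really used up the supply. Your 5 µM is 0.28 mg per litre, enough for roughly 1.5 to 3 g of dry cells at a typical 0.1 to 0.2 mg per gram. If your yield per litre was well below that, precipitate is much more likely.

For the follow-up, I would measure chelator-washed pellets from three fresh cultures:

1. Split each culture at harvest, before freezing. Wash half in PBS as before, and half twice for 5 to 10 minutes in about 100 mM oxalate with 50 mM EDTA at pH 7, followed by two rinses in clean saline.
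2. Incubate, spin and PBS-wash uninoculated medium alongside, and submit it even if you see no pellet. Substantial iron here confirms precipitation, although a low result does not exclude deposits on cells.
3. Send the pellets, starting medium, spent medium and both used and unused wash solutions in metal-free tubes, so that we can account for all the iron.
4. Provide dry weights from parallel samples. We can also normalise to sulfur, whereas phosphorus would be distorted by phosphate carryover.

A large drop after chelator washing means that much of the iron was external. Little change, with a normal content per gram, supports true depletion. If the value stays implausibly high, suspect aged precipitate that resisted the wash.

To confirm limitation independently, give a parallel culture 50 µM fresh ferric citrate and check a siderophore transcript by RT-qPCR after 30 to 60 minutes. It should fall sharply.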